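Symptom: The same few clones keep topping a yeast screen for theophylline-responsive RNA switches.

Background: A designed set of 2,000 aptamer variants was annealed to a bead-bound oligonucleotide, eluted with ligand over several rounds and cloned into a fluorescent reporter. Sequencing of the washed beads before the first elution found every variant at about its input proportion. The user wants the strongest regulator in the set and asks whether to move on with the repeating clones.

Retransform the repeating clones and advance the one with the best confirmed regulation. Normalise to a constitutive fluorophore, then divide expression without ligand by expression with it.

Repeats can conceal a better switch when Capture-SELEX has washed away aptamers that fold their docking sequence into their own structure. That calls for a parallel column selection and a deep screen of its late pools. Here, however, every variant stayed on the washed beads in proportion, so none was excluded for failing to dock. Read the repeats as ordinary enrichment and proceed without a column arm.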